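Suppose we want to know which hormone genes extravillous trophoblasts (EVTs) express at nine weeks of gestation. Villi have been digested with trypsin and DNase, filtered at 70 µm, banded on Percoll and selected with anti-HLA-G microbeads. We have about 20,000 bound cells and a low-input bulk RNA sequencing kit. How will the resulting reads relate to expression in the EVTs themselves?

Before lysis, separate the small mononucleated cells from any large multinucleated bodies under a microscope. The need for this follows from how the reads arise.

Digestion tears syncytiotrophoblast into fragments of roughly 25–80 µm with 5–15 nuclei. These are weakly HLA-G-positive and can persist through the filter, gradient and beads. Let them make up a fraction p of objects, each with r times an EVT's RNA. Fragments contribute pr units of RNA and EVTs contribute 1 − p, giving a syncytial share of

f = pr/(pr + 1 − p).

For illustration, assume r = 10 from nuclear counts. Then p = 0.03 gives f ≈ 0.24. A gene with relative abundance E in EVTs and S in syncytium appears at (1 − f)E + fS, so a syncytial hormone can look abundant even when E is zero. Deeper sequencing leaves f unchanged. We must reduce p, and size distinguishes the populations where another HLA-G column may not.

Hold the eluate on ice in about 1 mL of buffer. Estimate p and both populations' diameters from several hundred objects, using bright field and Hoechst. Spread the suspension thinly and micropipette the small cells into one tube and reference fragments into another. If picking is unmanageable, test an intermediate mesh near 20 µm, watching for EVT loss. A 40 µm mesh is too coarse for the smallest fragments.

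Now recount. Finding none among n objects bounds p below about 3/n with 95% confidence, or 0.5% for 600. Reserve an aliquot for HLA-G and hCGβ staining. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS, respin, aspirate and lyse promptly.

Success means high HLA-G and MMP2, CGB-family expression well below the reference, and little VIM, CD68 or HBB from other lineages. CSH1 and PSG genes cannot settle purity because EVTs also express them. Experimental support remains limited, so measure p every time and validate the mesh and volumes locally.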